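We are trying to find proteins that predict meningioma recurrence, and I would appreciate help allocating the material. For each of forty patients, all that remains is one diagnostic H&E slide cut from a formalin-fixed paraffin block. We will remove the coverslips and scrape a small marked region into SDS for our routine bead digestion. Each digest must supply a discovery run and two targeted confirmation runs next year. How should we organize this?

The routine approach is to reduce and alkylate the lysate, clean it on beads, digest and divide the product. With H&E tissue, that can forfeit up to four fifths of your peptides. Discovery runs at equal loading might look fine while leaving nothing for confirmation. Moving the SP3 protein clean-up ahead of reduction and alkylation should return yields to around unstained levels.

Start with expendable tissue from several patients, because support for this is limited to brain and eosin's role is only suspected. Prepare matched stained and unstained sections both ways. For equal tissue amounts, the stained-to-unstained ratio of fluorometric peptide yields should approach one with early clean-up. Also inspect missed cleavages and confirm that samples cluster by patient rather than staining.

For the cohort, proceed as follows.

1. Extract and reverse crosslinks in 2% SDS with 300 mM Tris, pH 8. Keep DTT and iodoacetamide out.
2. Give each small sample's cleared lysate 200 µg of beads and 2.5 volumes of acetonitrile, then shake for 10 minutes.
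3. Collect the beads magnetically, discard the supernatant, and rinse twice in 70% ethanol and once in acetonitrile.
4. Take them up in 80 µL of 50 mM ammonium bicarbonate. Now apply 10 mM DTT at 50 °C for 45 minutes. After cooling, apply 20 mM iodoacetamide at 22 °C for 45 minutes, protected from light.
5. Incubate with 1:50 trypsin overnight at 37 °C, then with as much again for four hours.
6. Clear residual SDS by adding formic acid to 1% before acetonitrile to 95%. Allow 10 minutes for binding, rinse in acetonitrile and elute with 2% DMSO.

Finally, measure every eluate, check that it covers three injections plus handling losses, and freeze the two confirmation aliquots before discovery begins.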